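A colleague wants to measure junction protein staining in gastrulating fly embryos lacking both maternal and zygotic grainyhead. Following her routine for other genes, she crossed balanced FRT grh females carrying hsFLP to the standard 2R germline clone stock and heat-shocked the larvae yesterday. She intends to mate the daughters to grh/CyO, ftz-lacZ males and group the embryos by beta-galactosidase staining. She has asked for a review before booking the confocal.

Most people would start with ovoD, as she has, and set up more vials if daughters were scarce. Here she should expect essentially no straight-winged adults, where a third would be normal. That 2R ovoD chromosome is lethal in combination with grh alleles. An insertion in grh is the likely, though unmapped, explanation. She can confirm the lethality by crossing independent alleles to the stock without heat shock.

I recommend restarting now with a ubi-GFP chromosome bearing the same FRT as her allele. She should heat-shock as before, collect grh/GFP virgins, and mate them to her GFP-free males. Embryos without fluorescence derive from homozygous mutant germ cells and must be picked out by hand while alive. They will be a minority, so a pilot collection should determine her microscope booking.

Her grouping also needs revision. The ftz-lacZ reporter can go undetected when maternal grh is missing, so calling every unstained embryo a zygotic null could inflate that class up to twofold. If far fewer than half stain, she should validate a different marker or leave genotypes unassigned.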